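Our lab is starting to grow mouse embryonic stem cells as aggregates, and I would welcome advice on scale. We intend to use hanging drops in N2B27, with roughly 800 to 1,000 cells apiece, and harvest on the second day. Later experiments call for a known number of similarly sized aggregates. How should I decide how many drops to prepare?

Such drops usually yield multiple aggregates of assorted sizes, so drop number alone sets neither quantity nor uniformity. The familiar one-per-drop rule comes from cultures with serum and LIF.

For your purpose, keep N2B27 but seed counted cells into non-adherent, round-bottomed 96-well plates, allowing one well per aggregate plus spares. Verify single aggregates at 48 hours and keep them apart.

If drops are unavoidable, count and size the contents of about ten before harvesting, because the effect is poorly quantified. Divide your target by the product of mean count and recovery fraction, and accept mixed sizes.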